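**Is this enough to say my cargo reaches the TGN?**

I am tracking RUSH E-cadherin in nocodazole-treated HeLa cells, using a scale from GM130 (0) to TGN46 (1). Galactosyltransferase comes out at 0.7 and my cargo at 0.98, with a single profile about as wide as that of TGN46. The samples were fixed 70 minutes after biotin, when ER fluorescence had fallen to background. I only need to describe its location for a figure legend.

**Accepted answer**

It is. These measurements get tricky earlier in a release, when cargo entering from the ER can pull the centre towards the cis side and disguise a TGN pool as trans-Golgi signal. You fixed after that supply ran out, and your compact peak lies beyond the trans marker, so take the position at face value.

Make your routine channel alignment and background corrections, calculate (cargo − GM130) / (TGN46 − GM130) from the centres in each stack, and show the spread across replicates next to the galactosyltransferase values. Your legend can read, "At 70 minutes, Golgi-associated E-cadherin coincided with TGN46." You don't need electron microscopy or a cleavage reporter for that description. Showing that every exported molecule took this route, or pinpointing where carriers form, would be a separate project.

Not every lab sees the same late overlap, so don't assume it for other cargoes or cells. Look through the individual stacks in each repeat to check that yours is consistent.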